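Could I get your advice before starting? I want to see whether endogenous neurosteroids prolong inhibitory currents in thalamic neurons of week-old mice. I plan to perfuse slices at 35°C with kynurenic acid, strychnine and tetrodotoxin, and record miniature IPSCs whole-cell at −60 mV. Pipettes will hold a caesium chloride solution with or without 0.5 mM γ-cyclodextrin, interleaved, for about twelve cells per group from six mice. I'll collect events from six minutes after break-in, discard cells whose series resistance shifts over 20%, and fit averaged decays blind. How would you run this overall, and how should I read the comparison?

I first ask whether a scavenger inside the cell can reach the steroid. Neurosteroids approach their GABA-A receptor sites through the membrane and exchange between its leaflets, so intracellular γ-cyclodextrin, whose cavity accommodates steroids, can act as a sink. Week-old thalamic neurons are fairly compact, making six minutes reasonable for reaching somatic and proximal synapses with good access. Comparing early and late events would show whether the effect was still developing.

Could cyclodextrin change decay by disturbing the membrane or receptor instead? Cholesterol extraction is the obvious route, but substantial depletion usually involves several millimolar methyl-β-cyclodextrin. The γ form is much poorer at this, and 0.5 mM is low and osmotically negligible. It would have to alter gating appreciably within minutes to mislead me, which seems unlikely. Pipette α-cyclodextrin, whose cavity is too small for steroids, would be a useful supporting control. Shortening after finasteride pretreatment, with no further effect of γ-cyclodextrin, would strengthen the attribution most.

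I'd run the comparison as planned, keeping to one thalamic nucleus and a narrow age range because decay changes quickly during development. I'd make both internal solutions from one stock, match pH and osmolality, and analyse the same window after break-in. For each cell, I'd average at least fifty or so clean, fast-rising events and calculate a weighted decay constant, also recording amplitude, rise time and frequency.

I'd read faster decay with γ-cyclodextrin, with little change in amplitude or rise time, as evidence that endogenous neurosteroids normally prolong these currents, and that is the result I'd expect at this age. Similar decays with a tight confidence interval would indicate little removable steroid tone under your slice conditions.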